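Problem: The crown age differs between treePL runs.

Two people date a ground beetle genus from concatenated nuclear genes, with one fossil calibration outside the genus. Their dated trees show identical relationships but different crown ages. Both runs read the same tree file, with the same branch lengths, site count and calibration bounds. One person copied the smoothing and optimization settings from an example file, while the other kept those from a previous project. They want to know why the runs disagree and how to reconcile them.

Tune treePL on the shared tree, then rerun both jobs with the resulting settings.

First run the prime option and copy the recommended optimization settings into the configuration. Turn on thorough, and cross-validate smoothing across several orders of magnitude. Take the value with the lowest error, extending the search if it lies at either end. Repeat the dating with a few random seeds to check convergence. If ages still differ, compare the final objective values and confirm that the calibrations limit the tree's age from above as well as below. Record the configuration, seed and program version.

When two analyses start from differently assembled, aligned or filtered sequences, matching relationships can conceal different relative branch lengths, and explaining the age gap calls for re-dating alternative matrices. In this case, both jobs read the very same branch lengths. Sequence processing cannot have produced the disagreement, and realigning would not help to explain it. The difference arose within treePL, so the usual checks on smoothing and optimization are the right fix.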